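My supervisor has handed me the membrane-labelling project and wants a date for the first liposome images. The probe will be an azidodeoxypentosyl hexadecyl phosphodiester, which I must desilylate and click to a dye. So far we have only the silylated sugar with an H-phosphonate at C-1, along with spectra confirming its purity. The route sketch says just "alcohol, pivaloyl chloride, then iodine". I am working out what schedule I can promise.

Most people would reach for pyridine and pencil in one afternoon. With this reactive sugar, though, the activated phosphorus group can leave C-1 and pyridine can take its place. I could end up with much of my precursor as an N-glycosyl pyridinium salt and too little probe to image.

I will therefore use 2,6-lutidine, whose shielded nitrogen is a much poorer nucleophile. For 0.1 mmol of salt dried overnight, I need 2 mL of dry lutidine, four equivalents of hexadecanol and 4.5 of pivaloyl chloride. I should reserve a full day at room temperature and let ³¹P NMR tell me when to stop.

The easy slip would be borrowing someone's iodine in pyridine, since displacement could happen during oxidation too. Mine will be 1.5 equivalents in 1 mL of 50:1 lutidine/water, for an hour on ice, followed by buffered thiosulfate.

With repeated columns, I will allow a week for roughly 40% of protected diester, with desilylation and labelling afterwards. That yield is untested for my compound, so I will run a small batch before naming an imaging date.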